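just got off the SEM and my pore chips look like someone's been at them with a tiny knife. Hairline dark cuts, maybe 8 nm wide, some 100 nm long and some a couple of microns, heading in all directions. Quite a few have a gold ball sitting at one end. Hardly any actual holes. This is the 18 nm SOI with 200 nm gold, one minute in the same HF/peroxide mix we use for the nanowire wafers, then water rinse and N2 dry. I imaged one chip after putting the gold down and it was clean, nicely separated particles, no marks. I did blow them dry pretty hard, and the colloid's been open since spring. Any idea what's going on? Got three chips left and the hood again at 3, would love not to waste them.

Those sound like tracks from gold skating sideways because your nanowire mix has too much peroxide for thin SOI. It probably gets through 18 nm in seconds, then keeps the gold cutting along above the oxide. Drying cracks are less likely given the balls at the ends, and your clean SEM largely clears the colloid.

1. Before 3, recheck the images. Constant-width cuts ending at gold indicate tracks, while tapered, branching ones suggest cracks over undercut oxide.
2. Mix fresh water, 49% HF and 30% peroxide at 160:320:1 by volume (about 20 mM peroxide). Etch one chip for 60 seconds, lying flat without agitation. Small splashes of this can kill, so use a 10 to 20 µL drop and full HF precautions.
3. Rinse in still water, then isopropanol, and air dry. Look for circular oxide undercuts, which mark round pores. Image tilted, since pores can hide beneath any remaining gold.
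4. If nothing has etched, give chip two longer. If slits persist, halve the peroxide at the same HF concentration, since your threshold may differ.

Save the third to repeat whichever works.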